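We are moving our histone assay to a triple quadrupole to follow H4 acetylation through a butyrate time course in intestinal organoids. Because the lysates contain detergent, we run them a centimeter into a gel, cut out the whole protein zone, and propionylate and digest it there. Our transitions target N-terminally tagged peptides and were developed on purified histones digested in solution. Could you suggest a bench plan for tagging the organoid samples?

The most important change is to strengthen the phenyl isocyanate (PIC) reaction. An hour with 1% stock serves solution digests but leaves an appreciable share of gel-derived peptides untagged. Your transitions would miss that share, and you would simply see weak peaks.

Extract with 50% and then 100% acetonitrile, leaving out formic acid. Reduce to under 3 µl, make up to 9 µl with water, and add 1 µl of 1 M triethylammonium bicarbonate for pH 8.5. In a fume hood, add 3 µl of freshly made 5% (v/v) PIC in acetonitrile. Hold at 37 °C for 90 minutes. Make both changes, as prolonging the weaker reaction is not known to suffice. Stop with 8 µl of 1% trifluoroacetic acid, dilute, and desalt.

These conditions rest on one laboratory's experience, so try them on spare organoids processed identically. Add transitions for the untagged forms of several abundant peptides, which are 119.0371 Da lighter, and calculate tagged area divided by combined area. Use this only to compare preparations, because the forms ionize differently.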